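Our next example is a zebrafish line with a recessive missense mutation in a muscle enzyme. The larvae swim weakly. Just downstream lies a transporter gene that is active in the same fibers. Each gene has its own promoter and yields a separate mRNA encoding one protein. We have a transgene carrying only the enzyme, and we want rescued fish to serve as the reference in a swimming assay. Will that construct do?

Yes, it is the right construct. You would add the neighbor if both proteins were translated from one message, because a point mutation could then lower both, and restoring only one could leave the fish alive but impaired. Here the transporter has its own mRNA, so there is no shared message for this mutation to disturb. Cross the enzyme transgene into the mutant line, identify homozygous mutants that carry it, and compare their swimming with that of wild-type siblings. If they match, use them as your reference.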